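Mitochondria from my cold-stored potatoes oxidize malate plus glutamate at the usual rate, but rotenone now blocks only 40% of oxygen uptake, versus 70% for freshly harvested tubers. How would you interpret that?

Most likely the stored tubers have more capacity to bypass complex I through the internal rotenone-insensitive NADH dehydrogenase. The resistant rate has doubled, but that doesn't mean the bypass normally carries 60% of the flux, because rotenone raises matrix NADH and recruits this lower-affinity enzyme. Complex I could be unchanged, or reduced with the bypass compensating.

The next possibility is a change in NADH supply. More malic enzyme activity or matrix NAD favours the bypass, whereas oxaloacetate accumulation suppresses it. Compare both preparations at the same pH, around 7.2, with saturating ADP, 0.5 mM NAD and 0.2 mM thiamine pyrophosphate. Read the rate once it settles after rotenone, since it often partly recovers. Also check outer membrane integrity with cytochrome c, and confirm that doubling the rotenone inhibits no further.

The most direct test uses alamethicin-permeabilized mitochondria or inside-out particles. Measure rotenone-sensitive deamino-NADH oxidation for complex I, and NADH oxidation with rotenone for the bypass, including 1 mM EGTA to suppress the calcium-dependent external enzyme. A higher bypass rate per mg protein supports my first explanation, while unchanged activities point to supply. Alternative oxidase alone wouldn't explain it, as it acts downstream of rotenone.

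Before attributing this to cold, compare at least three preparations with tubers from the same lot stored warmer for equally long, since ageing also changes potato mitochondria.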